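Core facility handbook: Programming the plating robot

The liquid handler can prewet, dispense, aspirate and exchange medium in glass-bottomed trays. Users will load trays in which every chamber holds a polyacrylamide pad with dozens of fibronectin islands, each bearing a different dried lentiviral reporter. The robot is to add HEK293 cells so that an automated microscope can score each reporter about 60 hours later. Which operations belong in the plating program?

1. Disable the prewash. Rinsing these arrays before seeding increases mixing of constructs among islands sharing a chamber.
2. Dispense cells at 40% confluence onto the fresh print, then pause for 30 minutes at room temperature for attachment.
3. Omit the medium exchange, since rinsing after attachment increases mixing too. Send trays straight to 37 °C and 5% CO₂.
4. Have the software exclude unusually bright or discordant sub-regions, as occasional cells can still express a neighbouring reporter.
5. Enable a wash, however gentle, only after it outperforms unrinsed trays printed alongside.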